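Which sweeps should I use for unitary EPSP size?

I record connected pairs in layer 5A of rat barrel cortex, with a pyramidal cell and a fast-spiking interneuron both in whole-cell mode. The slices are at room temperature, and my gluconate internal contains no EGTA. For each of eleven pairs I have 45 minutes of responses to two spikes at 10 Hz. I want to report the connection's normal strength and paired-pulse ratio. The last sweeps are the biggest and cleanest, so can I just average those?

Big late responses can arise because dialysing the pyramidal cell appears to raise release probability, even without EGTA. Expect EPSPs to nearly double over 20–30 minutes as failures and paired-pulse ratio fall. Report the first ten minutes after pyramidal break-in separately from the plateau, since early values are probably closer to normal.

Evidence for the source is limited, so check it. Hold the interneuron for 45 minutes, then patch a fresh connected pyramidal cell. Separately, try the reverse. Whichever replacement restarts growth implicates that cell. Layer 2/3 inputs stay stable, so they are no guide here.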